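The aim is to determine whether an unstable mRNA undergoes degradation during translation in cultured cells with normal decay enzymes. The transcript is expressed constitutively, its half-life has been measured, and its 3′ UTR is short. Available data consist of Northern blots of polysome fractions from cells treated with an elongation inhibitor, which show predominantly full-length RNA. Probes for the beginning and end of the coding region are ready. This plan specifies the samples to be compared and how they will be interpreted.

The primary sample will undergo transcriptional arrest for one half-life before ribosomes are immobilized. An elongation inhibitor alone preserves ribosome binding but allows new transcripts to keep masking the scarce intermediates. Briefly withholding that input trades total signal for a larger share of fragments.

Cells will receive actinomycin D (5 µg/mL), followed one half-life later by emetine (100 µg/mL), and will be harvested after ten minutes in both drugs. Because full-length RNA declines roughly as 2^(−t/half-life), a much longer interval would leave little to detect. Cleared lysates will be resolved on 15–40% sucrose gradients.

This timing is not broadly established, so a half-length interval and an emetine-only sample will be run alongside. We will adopt the condition with the greatest ratio of fragments to intact RNA, provided that signal is adequate and the polysome profile is unchanged.

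Truncated polysomal species recognized solely by the 3′ probe will support cotranslational 5′ to 3′ decay. Substituting harringtonine (2 µg/mL, five minutes) for emetine should move translated RNA to lighter fractions. We will infer neither steady-state abundance nor decay kinetics from the enriched samples.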